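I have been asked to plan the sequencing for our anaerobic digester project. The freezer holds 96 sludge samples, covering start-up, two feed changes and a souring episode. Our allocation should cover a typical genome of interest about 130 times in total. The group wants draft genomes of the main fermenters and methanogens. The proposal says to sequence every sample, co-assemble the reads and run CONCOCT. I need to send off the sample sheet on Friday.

Dividing 130 by 96 leaves about 1.4× per sample, and rarer organisms get less. CONCOCT adds pseudocounts, takes logarithms and fits Gaussian clusters. So close to zero, a short contig's profile would largely reflect chance and the pseudocount. All those extra dates could make my bins worse, so I have to pick the sample number and the binner together.

If we keep CONCOCT, I will start from 16 samples at about 8×, drawn from contrasting reactor states. I will co-assemble but map each library separately, since merging erases the contrasts. That design could miss organisms that bloomed briefly.

If those matter, I will keep all 96 and fit a multinomial mixture to raw reads per contig per sample, as MetaGen does. It treats low counts as ordinary sampling outcomes, so additional samples tend to help.

Support for this comes from simulations with older tools, and labs disagree. Before Friday, I will simulate a digester community at 130× total, split 5, 10, 20, 40 and 96 ways, and compare both binners on precision, recall and adjusted Rand index.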